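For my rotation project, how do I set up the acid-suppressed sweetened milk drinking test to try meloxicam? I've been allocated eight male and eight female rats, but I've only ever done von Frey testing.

Train the rats to drink milk reliably, confirm that acid reduces their intake, then test whether meloxicam restores it. First check that your animal protocol covers IP acid, and get supervised injection practice, since misplaced injections are a major source of noise.

Dilute one part sweetened condensed milk with two parts water. Offer it in the home cage once or twice, then give individual 30 minute sessions at the same time daily, without food deprivation. Weigh bottles before and after, with one in an empty cage to measure drips. Allow one to two weeks for intake to stay within about 20% over three days, and include a couple of saline injections for habituation.

A usual starting dose is 1.8% lactic acid at 1 ml/kg IP, about five minutes before access. Make it fresh by bringing 0.18 ml of roughly 85% stock to 10 ml with sterile saline, and check that the pH is about 2 to 2.5. Pilot it in both sexes, aiming to halve intake. If drinking stops altogether, try 1%. If suppression is weak, check the injections and shorten access to 15 minutes, since rats can catch up as the acid wears off. Females may need less acid and recover slowly from strong concentrations. That varies between labs and may not apply to drinking, so check each sex's pilot before choosing its concentration, and analyse the sexes separately if the concentrations differ.

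Give meloxicam at 1 mg/kg subcutaneously an hour before acid. Test every rat under four conditions, crossing meloxicam or vehicle with acid or saline, a week apart and counterbalanced within sex. Have someone code the syringes. Keep milk sessions going between tests and confirm that intake recovers, because pairing milk with acid can produce a taste aversion.

Express intake as a percentage of each rat's baseline and use a mixed model. You want meloxicam to increase drinking after acid but not after saline. If it doesn't, try 2 mg/kg, with ketoprofen at 1 mg/kg as a positive control in a separate week.

Stretching should subside within about an hour. Call the vet for persistent hunching, dark stools or weight loss.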